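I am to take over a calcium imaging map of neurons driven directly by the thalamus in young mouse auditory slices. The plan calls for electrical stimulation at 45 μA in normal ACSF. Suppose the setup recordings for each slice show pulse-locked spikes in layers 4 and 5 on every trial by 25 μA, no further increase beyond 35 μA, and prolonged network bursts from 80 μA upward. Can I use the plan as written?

What I need is for a calcium transient to mean that the thalamus fired that cell. That breaks down when the stimulus also sets off an UP state, because slow imaging cannot tell direct spikes from spikes driven by the recurrent burst. In auditory thalamocortical slices, those bursts can begin at lower currents than detectable early spiking. If my slices behaved that way, turning the current down could cost me the cells I want, and I would suppress the network with high-divalent ACSF or APV.

My numbers run the other way, though. Early spiking is reliable at 25 μA and has leveled off by 35 μA, while bursts need 80 μA. At 45 μA I am on the plateau of the direct response and comfortably below the burst threshold. There are no UP states at that setting to inflate the count. Changing the bath would gain me nothing, and it could make some direct responders stop firing.

I will leave the layer 5 electrode in place to catch any stray burst and image at 45 μA in normal ACSF.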